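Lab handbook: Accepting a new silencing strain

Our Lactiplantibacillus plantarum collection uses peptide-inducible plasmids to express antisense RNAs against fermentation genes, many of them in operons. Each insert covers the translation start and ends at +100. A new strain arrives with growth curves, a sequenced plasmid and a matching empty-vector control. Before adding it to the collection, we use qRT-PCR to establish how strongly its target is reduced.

1. **Design the deciding assay across the +100 boundary.** Use a forward primer near +10 to +30 and a reverse near +160 to +200. This is the critical step. Downstream RNA can survive cutting at the paired site, so downstream assays alone may reject a good strain. Assays entirely within the insert also detect antisense and plasmid. A pair spanning the boundary avoids both problems.

2. **Map the extent of loss.** Include an amplicon around +250 to +370 and one per later operon gene. Evidence that loss stays local is slight and varies among laboratories, so check each target. If the whole message decays, the positions will agree.

3. **Assay the antisense.** Anchor one primer in transcribed vector sequence and the other in the insert, which distinguishes it from native message.

4. **Collect early and late samples, with and without inducer.** Antisense can decline, so a single late harvest may understate silencing.

5. **Prepare random-primed cDNA from DNase-treated RNA.** One preparation is enough because the PCR primers supply the specificity.

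6. **Validate the deciding assay.** Require negligible product from plasmid free of chromosomal DNA, and no response to inducer in the empty-vector control. These checks exclude plasmid detection and effects of the peptide itself.

7. **Test for interference.** Reverse-transcribe a 1:1 blend of induced and uninduced RNA. Its 2^(−Ct) should match the mean of the two separate 2^(−Ct) values. A shortfall suggests that antisense is hindering the reactions and inflating apparent knockdown.

8. **Record 2^(−ΔΔCt) for every amplicon.** This is the fraction remaining, where ΔΔCt is induced (target Ct − reference Ct) minus uninduced (target Ct − reference Ct). Pooling amplicons would blur a local drop.

9. **Classify the strain.** Loss at the boundary alone is a local effect. Flag any reduced downstream genes, since they may affect growth. When antisense is induced but all signals hold, measure protein or activity before rejecting the strain, as translation could still be inhibited.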